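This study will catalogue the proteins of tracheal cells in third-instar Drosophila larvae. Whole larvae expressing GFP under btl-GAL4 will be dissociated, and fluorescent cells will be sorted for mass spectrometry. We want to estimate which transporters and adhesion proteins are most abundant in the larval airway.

**Rationale.** We will verify cell identity before assigning proteins to trachea. In embryos, sorting on a direct btl reporter gives only about twofold trachealess enrichment, with considerable RNA from outside trachea and midline. That finding does not cover larvae or btl-GAL4, but a comparable mixture here would distort our abundance ranking.

**Preliminary sort.** GFP-negative larvae will define the gate. Small replicate sorts will be compared with their unsorted inputs by qPCR, using larval markers specific to trachea, nervous system, epidermis, gut, muscle and fat body. Every marker must give a clear input signal.

**Acceptance.** Tracheal markers must be strongly enriched and the others nearly absent, apart from any known additional domain of the driver, which will receive its own control. Failure will be recorded as impurity, without assigning a cause.

**Revision.** After a failure, we will try a driver more confined to trachea, a narrower gate and clump rejection, then repeat the panel to learn whether they helped. Collection for mass spectrometry will start once a configuration is accepted.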